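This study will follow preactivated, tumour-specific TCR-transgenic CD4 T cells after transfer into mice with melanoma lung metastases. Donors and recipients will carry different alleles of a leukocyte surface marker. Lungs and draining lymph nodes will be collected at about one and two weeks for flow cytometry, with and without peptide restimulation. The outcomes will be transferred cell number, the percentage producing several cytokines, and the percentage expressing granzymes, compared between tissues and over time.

Each outcome is calculated from the cells that survive preparation and pass the gates, so any donor excluded along the way vanishes from both counts and percentages. In this type of experiment, a large fraction of donors are CD4-negative after a week, especially in lung. They co-produce cytokines less often at one week and express granzymes more often at about two. Starting from a CD4 gate thus reduces the count, raises apparent polyfunctionality and lowers apparent cytotoxic potential. This is established for SMARTA cells in cyclophosphamide-treated hosts, and we will measure its extent in our own system.

1. We will record the purity and CD4 expression of each batch before transfer.
2. Harvested tissues will undergo no CD4 enrichment.
3. Donors will be defined as live cells bearing the congenic marker, regardless of CD4. Mice given no donor cells will set the boundary. Every primary outcome rests on this definition.
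4. Donors will then be divided by CD4, with proportions taken from unstimulated samples for each tissue and time.
5. Digested and undigested splenocytes will be compared to detect enzymatic removal of CD4.
6. Negative donors will be checked for TCRβ, a cognate peptide response, and absence of CD8, B-cell, NK, myeloid and erythroid markers. Permeabilised cells will be stained for internal CD4.
7. We will calculate cell numbers, co-production of IFN-γ with TNF-α or IL-2, and granzyme A and B frequencies, stating the denominator each time.

These measurements cannot separate loss of CD4 from outgrowth of negative cells in the input, nor show that either subset controls tumours, and we will make neither claim.

Any file that cannot be regated will be labelled as covering CD4-positive donors only. Where the negative fraction is negligible, one set of results will suffice for that tissue and time. In all other cases, we will report total donors and both subsets.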